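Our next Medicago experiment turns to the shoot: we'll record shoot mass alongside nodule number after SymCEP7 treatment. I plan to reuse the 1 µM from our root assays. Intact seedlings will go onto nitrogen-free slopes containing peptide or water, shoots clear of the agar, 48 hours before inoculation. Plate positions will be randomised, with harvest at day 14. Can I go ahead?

Uneven lighting could bias shoot mass, but randomising the plates deals with that. Reusing a dose in a new kind of experiment raises another question, because a concentration suited to a restricted route can be excessive by an easier one. On petioles, 1 µM SymCEP7 reduces and delays nodulation, whereas 10 pM to 10 nM promotes it. That lower range probably reflects avoidance of the root endodermis.

This requires the peptide to enter somewhere new, and in your plan only the measurement moves. The shoots don't touch the medium, so uptake is still through intact roots. For that route, about 1 µM is best and 10 nM is ineffective, and your 48-hour lead allows for the slow entry. Run it as written.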